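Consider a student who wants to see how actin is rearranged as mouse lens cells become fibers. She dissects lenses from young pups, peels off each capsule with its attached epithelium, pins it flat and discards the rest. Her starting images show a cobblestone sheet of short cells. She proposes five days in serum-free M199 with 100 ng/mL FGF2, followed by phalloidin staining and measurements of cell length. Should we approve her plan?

Ask first what the growth factor has to accomplish. A dose like this is a concern when you culture an intact mouse lens for a day and want its existing equatorial fibers to remain normal. About 1 ng/mL does that job. Even 5–25 ng/mL further suppresses basal protrusions and squeezes the tips together, changing the very features you hoped to measure.

Our student, however, has thrown away the fiber mass. She has an epithelial explant, and she needs its cells to differentiate. That takes a high dose, so we approve her 100 ng/mL. Let us go through the work.

First, she prepares M199 with 0.1% BSA, glutamine and her usual antimicrobials. Adding 10 µL of a 100 µg/mL FGF2 stock to 10 mL gives the concentration she wants.

Second, she checks that each explant lies with its cells facing upward and is free of adhering fibers. Leftover fibers could later be mistaken for newly differentiated cells. For a similar reason, she will take her measurements in the central epithelium, away from the old equator.

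Third, she fixes a few explants immediately and divides the others between FGF2 and carrier alone. These groups show her where the cells began and what culture does by itself.

Fourth, she incubates the dishes at 37°C in 5% CO₂ for five days, renewing the medium and growth factor about every two days.

Fifth, she fixes and permeabilizes the tissue, then stains with phalloidin, Hoechst and an antibody to a fiber marker such as β-crystallin.

Finally, she collects confocal stacks with identical settings and compares cell length and actin organization, treating each animal as a replicate. Elongation together with β-crystallin accumulation will tell her that differentiation occurred. If her treated cells end up looking very different from the starting tissue, the medium has done what she asked of it.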